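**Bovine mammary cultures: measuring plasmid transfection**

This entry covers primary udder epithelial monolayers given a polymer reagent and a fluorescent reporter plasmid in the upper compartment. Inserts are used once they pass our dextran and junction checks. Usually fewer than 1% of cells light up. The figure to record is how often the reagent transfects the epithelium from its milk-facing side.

1. Stain nuclei, ZO-1 and E-cadherin, and acquire full-height confocal stacks, because even leak-free sheets can have unpolarized cells lying on them.
2. Place each positive using both orthogonal views. Simply taking the highest cells would favor those passengers.
3. Log cells within the junctional belt apart from those above it. Record integrated positives over all integrated cells, since that describes the polarized sheet.
4. Review untransfected inserts, earlier samples and apical washes before labeling the upper group artifacts, because cells transfected within the sheet may have been pushed out.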